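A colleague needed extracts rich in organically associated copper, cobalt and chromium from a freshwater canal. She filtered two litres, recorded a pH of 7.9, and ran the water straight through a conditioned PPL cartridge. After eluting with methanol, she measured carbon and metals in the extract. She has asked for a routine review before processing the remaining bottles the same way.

She should change one step and take the filtrate to pH 2 with trace-metal-grade HCl before loading. Her approach spares complexes from acid, but leaves most ligands charged, so they wash through with their metals. Acid releases some metal yet roughly quadruples organic matter retention, and retention wins. She can expect copper to double, cobalt to quadruple and chromium to rise tens of times. Replicates at both pH values, with blanks, would check these approximate gains for her canal. In mid-estuarine water, she should expect no improvement for copper or nickel.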